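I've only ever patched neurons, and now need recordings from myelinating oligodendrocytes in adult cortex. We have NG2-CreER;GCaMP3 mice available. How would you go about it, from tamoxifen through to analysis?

Add Ai14 if possible, and check that it labels sheath-bearing cells. GCaMP3 appears to fade as oligodendrocytes mature, so visibly green cells will mostly be precursors or premyelinating, even months after induction. Otherwise, patch under DIC.

I'd give tamoxifen at six to eight weeks (100 mg/kg intraperitoneally in corn oil, daily for five days), then allow six to eight weeks for differentiation.

- Cut 300 µm slices in NMDG solution and target small somata in layers 5 and 6.
- Use 4 to 6 MΩ pipettes containing potassium gluconate, 50 µM Alexa 594 (488 with Ai14) and 0.2% biocytin.
- Hold at −80 mV and step from −120 to +20 mV. Expect largely passive currents, whereas precursors usually show sodium currents.
- Fill for 20 minutes and confirm parallel sheaths, because astrocytes and premyelinating oligodendrocytes are also passive.

Report resting potential, input resistance and series resistance, stain for ASPA, confirm that filled sheaths are MBP-positive, and trace internodes in Fiji's SNT, treating mice as your replicates.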